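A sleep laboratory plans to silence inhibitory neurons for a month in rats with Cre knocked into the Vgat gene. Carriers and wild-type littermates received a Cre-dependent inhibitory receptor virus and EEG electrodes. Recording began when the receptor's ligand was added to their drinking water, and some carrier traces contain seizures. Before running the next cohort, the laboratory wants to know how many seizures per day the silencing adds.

Write a carrier's rate as B + G + D + S, representing surgical background, genotype contribution, drift, and silencing. Wild types give B + D, so subtracting them leaves G + S. G can be substantial in Vgat knock-in mice and needs measuring in these rats.

A postoperative baseline measures B + G. Change from baseline therefore equals D + S in silenced carriers and D in control carriers. Hence S = mean silenced change − mean control change.

To obtain those terms, randomize carriers to receptor or reporter virus, allow two weeks of recovery, record at least one baseline week, and continue recording while both groups receive ligand.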